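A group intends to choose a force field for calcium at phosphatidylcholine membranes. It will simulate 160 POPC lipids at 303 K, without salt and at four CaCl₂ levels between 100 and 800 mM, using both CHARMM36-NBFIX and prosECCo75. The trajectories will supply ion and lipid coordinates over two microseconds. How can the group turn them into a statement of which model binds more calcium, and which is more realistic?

Each frame gives three coordinates for every ion. A density profile keeps the depth and averages away the other two, along with the identity of the ion's neighbors. Equal profiles therefore need not imply equal binding. On POPC, NBFIX binds far fewer ions than prosECCo75 while their profiles differ only slightly. The physical reason for that resemblance remains unsettled, but binding can be calculated without it.

1. Recover the neighbors. For calcium ion j at time t, define mⱼ(t) as its shortest distance to any phosphate or carbonyl oxygen, allowing for periodic boundaries.

2. Turn distance into a state. Directly coordinated oxygens form a shell bounded by the first minimum of the radial distribution function, at 0.325 nm. Thus hⱼ(t) = 1 when mⱼ(t) ≤ 0.325 nm, and it is zero otherwise. Using the shortest distance ensures that an ion bridging two lipids contributes once.

3. Sum and average. Over F frames, the number of bound ions per lipid is θ = Σₜ Σⱼ hⱼ(t)/(160F). This is the main measurement.

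4. Justify the average. It represents equilibrium only if ions sample both states, so confirm that the hⱼ switch repeatedly in both directions. Both models exchange calcium on POPC.

5. Find the concentration in equilibrium with θ. A closed box loses dissolved ions as they bind, so use the number density far from the membrane: c = 1.66 × ρbulk, with c in mol/L and ρbulk in nm⁻³. Plot θ against c.

6. Connect to experiment. For the headgroup α C–H bonds, calculate S = ⟨3 cos²φ − 1⟩/2, where φ is the angle to the bilayer normal. Compare ΔS = S(c) − S(0) with NMR at matching c. The NBFIX response is too small, and that of prosECCo75 is nearer the measurements.

The group should rank binding by θ(c) and choose prosECCo75 as the more realistic of the two for calcium on POPC.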